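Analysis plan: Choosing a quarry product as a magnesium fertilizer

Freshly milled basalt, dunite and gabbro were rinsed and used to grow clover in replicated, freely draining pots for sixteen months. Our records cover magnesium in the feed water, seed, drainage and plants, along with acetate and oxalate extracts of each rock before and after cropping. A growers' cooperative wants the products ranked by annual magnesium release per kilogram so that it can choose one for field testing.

The ranking will use minimum release rate, calculated as (cumulative drainage magnesium − feed inputs + plant magnesium gained) / (initial dry rock mass × years). Drainage and uptake will also be shown separately, with replicate uncertainty.

We will not add the change in extractable magnesium. Milled rock can be more extractable before weathering than after, despite rinsing, probably because reactive fines and fracture surfaces are consumed. The change mixes that loss with any secondary gain. Since the loss varies among rocks and can rival everything mobilized, including it could reorder the products and penalize basalt in particular. Adding uncorrected final pools would instead credit undissolved rock.

A separate table will give initial and final acetate-extractable and oxalate-extractable moles, each obtained as blank-corrected molarity × extract volume × dry rock mass in the pot / dry subsample mass. Negative differences will not be taken to exclude precipitation.

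We will plot drainage against time and flag any early pulse, which would make the average rate overstate later supply. The cooperative will be told that the ranking compares lower bounds, with retained magnesium unresolved.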